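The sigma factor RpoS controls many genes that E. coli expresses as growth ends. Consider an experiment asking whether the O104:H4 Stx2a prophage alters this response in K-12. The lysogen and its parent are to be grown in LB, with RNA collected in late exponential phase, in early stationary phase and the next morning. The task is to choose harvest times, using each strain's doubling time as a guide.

Equal doubling times do not guarantee comparable harvests. In LB, some such lysogens keep pace until stationary phase, then drop to about a tenth to three-tenths of the parent's final optical density. Phage-driven lysis is the likely reason.

First follow both strains for 24 hours, in triplicate and under suitable containment. Compare stx2a copies per chromosomal gapA copy by qPCR in exponential starters and final cultures. Falling density with a thousands-fold rise argues for lysis, so it should not be read as starvation. If only the lysogen declines, schedule the RpoS comparison before its downturn.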